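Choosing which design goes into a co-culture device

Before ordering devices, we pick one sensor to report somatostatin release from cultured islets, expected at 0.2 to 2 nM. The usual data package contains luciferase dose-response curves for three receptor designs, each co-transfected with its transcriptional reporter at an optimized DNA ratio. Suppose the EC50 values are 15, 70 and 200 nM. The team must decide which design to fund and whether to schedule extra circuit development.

1. Keep every design that responds specifically. Transient EC50 values can be over a hundred times too high, so even the weakest candidate may be usable. Optimized ratios offer no assurance, because they leave the probable cause, cell-to-cell differences in plasmid number, intact.
2. Make a Sleeping Beauty pool for each receptor, ideally integrating the reporter under a second marker. Allow about ten days of selection, confirmed by the death of untransfected controls. This step matters most and costs less than unnecessary circuit work.
3. Test each pool for 24 hours with vehicle and 1 pM to 10 µM ligand in triplicate, beside transient and receptor-free controls. Fit sigmoid curves with both plateaus and repeat independently. Little is known about how the shift varies among receptors, so neither rescale the old values nor assume their order will hold.
4. Fund a design whose responses across 0.2 to 2 nM in islet medium are graded and differ from vehicle by over three standard deviations. A low EC50 alone does not ensure this.
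5. Schedule amplifier work only if pools and screened clones both fail, because only then is the shortfall established.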